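Motor proteins spaced every 80 Å along a microtubule produce a distinct line in the diffraction pattern of its image. If they sway, the line dims although they remain attached. It reports attachment only when accompanied by order.

A count of macrophages within an infected zebrafish ear reports recruitment only when accompanied by entry. At four days of age, for unexplained reasons, many responding cells remain around the ear. Both measures run low when their second requirement fails.

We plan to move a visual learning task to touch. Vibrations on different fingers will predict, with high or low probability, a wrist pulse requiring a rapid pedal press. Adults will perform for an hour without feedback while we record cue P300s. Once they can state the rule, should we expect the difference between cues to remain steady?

A steady signal would require every contributing step to persist, and knowing may be only one of them. Knowledge corresponds to attachment or recruitment, and readying the foot to order or entry. If preparation lapses over the hour, the difference could shrink and be mistaken for forgetting.

The cue enhancement probably reflects use on the current trial, but laboratories' results conflict, and the extension to touch is conjecture. Check early and late phases separately. Match high- and low-probability trials within participants to 5, 10 and 15 ms of response time, then contrast the fastest and slowest thirds of high-probability trials. If matching abolishes the difference and speed recreates it, expect it to vary with cue use, and test knowledge by asking for the rule again.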